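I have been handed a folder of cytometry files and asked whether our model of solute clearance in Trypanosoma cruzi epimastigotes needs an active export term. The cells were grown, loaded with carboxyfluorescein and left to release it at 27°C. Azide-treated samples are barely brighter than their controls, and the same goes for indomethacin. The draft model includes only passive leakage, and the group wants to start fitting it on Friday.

Leaving out the pump assumes these measurements could have revealed one. I doubt they could do so reliably. At 27°C, controls probably export so slowly that blocking them changes little. At 37°C, the share of cells retaining extra dye can be several times larger.

I therefore need a 37°C run with a 27°C arm beside it. I will pretreat cells for an hour with 40 mM azide, keeping them and their controls in glucose-free PBS. Other tubes, in RPMI, will get vehicle, 600 µM indomethacin or 7.5 mM probenecid during both the 30-minute loading and the 30-minute efflux.

For each temperature, I will count cells above the matched control's 95th percentile and subtract the control percentage. Aliquots chilled after loading will show whether uptake differed. I also need viability checks at 37°C, and I cannot assume that our strain benefits from warming until I see both arms.

If inhibition appears, leakage alone is inadequate. Any rates meant to describe the insect stage must still come from 27°C.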